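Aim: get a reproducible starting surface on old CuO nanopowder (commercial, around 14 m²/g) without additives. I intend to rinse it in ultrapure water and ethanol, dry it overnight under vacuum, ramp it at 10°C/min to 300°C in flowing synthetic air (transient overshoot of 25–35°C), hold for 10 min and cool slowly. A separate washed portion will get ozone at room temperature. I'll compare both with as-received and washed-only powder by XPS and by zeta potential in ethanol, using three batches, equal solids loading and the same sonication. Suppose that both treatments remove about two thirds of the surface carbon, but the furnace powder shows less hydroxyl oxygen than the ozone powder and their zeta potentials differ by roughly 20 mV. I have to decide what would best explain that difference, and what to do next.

An aged CuO particle starts with a coat of water, hydroxyls, carbonate and organic material. Washing removes the loosely held part. During the roughly half-hour ramp, it loses water, neighbouring hydroxyls condense, and organics oxidise. Air keeps it as CuO. On cooling and transfer it regains some water, but need not recover its original hydroxyl coverage. Under ozone, it loses carbon without being thermally dehydrated, so it retains hydroxyls and may gain more.

Heating could also fuse particles. However, 14 m²/g corresponds to a diameter of roughly 70 nm, and minutes at 300–335°C should cause little growth in CuO of that size. Zeta potential also depends on charge density rather than total area, so slight necking would hardly explain 20 mV.

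The remaining carbon could differ, since ozone can leave carboxylates that carry charge and overlap the hydroxyl region of O 1s. This could contribute, but as the main explanation it should leave a distinctly larger C 1s component near 288–289 eV, which the planned spectra can reveal.

Finally, the particle meets ethanol and its trace water, where surface hydroxyls exchange protons and help set its charge. Rehydration during waiting or sonication would tend to erase the treatment difference rather than create it. With so few ions present, a modest change in surface charge can readily shift the potential by tens of millivolts.

The best explanation is therefore different hydroxyl coverage, with the furnace cleaning and partly dehydroxylating the surface while ozone leaves it hydroxylated. Next, a furnace-treated portion should be exposed to clean, humid, CO₂-free air and remeasured alongside a dry-stored portion, using the same ethanol and delay. Recovery of hydroxyl signal with a zeta shift towards the ozone value would confirm the reading. Ozone is the sensible choice for a hydroxylated starting surface, and the furnace for a drier one, with storage humidity and time to use fixed in either case.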